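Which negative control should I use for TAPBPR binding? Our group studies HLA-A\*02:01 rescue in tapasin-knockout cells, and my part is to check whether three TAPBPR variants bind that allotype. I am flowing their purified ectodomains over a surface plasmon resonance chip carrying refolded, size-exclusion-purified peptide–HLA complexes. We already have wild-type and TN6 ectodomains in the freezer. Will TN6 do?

TN6 is what most people would reach for, and it is the right choice here. It misleads when overexpressed in cells with its native transmembrane domain and tail, where it still restores surface HLA, probably by helping nascent molecules. Your chip carries already folded complexes, so that route is absent.

Run wild type, TN6 and your three variants over the same concentration series. Subtract the reference channel and buffer injections, then fit the binding curves as usual. Expect little or no TN6 response, and use wild type to confirm that the immobilized complexes support binding.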